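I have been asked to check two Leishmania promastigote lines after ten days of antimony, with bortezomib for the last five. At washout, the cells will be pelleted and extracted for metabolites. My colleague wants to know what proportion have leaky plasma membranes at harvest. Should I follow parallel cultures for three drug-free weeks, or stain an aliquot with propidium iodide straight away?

Long drug exposure followed by a viability stain makes me pause. A simple sign of survival exaggerates success whenever it stands in for something harder. Drug-arrested promastigotes can exclude dye and keep their GFP yet mostly fail to regrow, so staining can even reverse the order in which lines recover.

That error needs a conclusion about future growth, though, and my colleague is asking about membranes on harvest day. Many of these cells may well be unable to divide again, but a sealed cell counts as sealed either way. Regrowth could not supply the proportion wanted.

I will stain at harvest, set the gates with untreated and permeabilised cells, and report the dye-positive percentage for each line. No follow-up cultures are needed.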